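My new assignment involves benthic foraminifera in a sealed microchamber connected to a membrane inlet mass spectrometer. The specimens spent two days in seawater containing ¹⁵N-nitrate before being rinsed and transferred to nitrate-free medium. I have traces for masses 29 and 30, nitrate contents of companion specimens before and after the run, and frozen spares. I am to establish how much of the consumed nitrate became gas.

The natural first move is to divide the ¹⁵N in the gas by the nitrate that disappeared. But these organisms arrived with nitrate inside them, and rinsing did not remove it. Gas made from that reserve contributes no excess label. With a half-labeled store, complete conversion would look like 50%.

I will therefore freeze and thaw at least three groups of rinsed starting specimens, correct for carried-over water, and assay both total and labeled nitrate. The labeled proportion is f. I know of no dependable default for it.

From the calibrated traces, I will compute:

Gas yield = (gain in excess ²⁹N₂ + 2 × gain in excess ³⁰N₂) / (f × total nitrate consumed).

The uncertainty in f belongs in my error bars. End-point specimens can show whether f drifted, and recovery significantly over 100% would send me back to the assays. Should the spares fail, a yield based on tracer purity is only a floor, and I won't propose a second pathway on that basis.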